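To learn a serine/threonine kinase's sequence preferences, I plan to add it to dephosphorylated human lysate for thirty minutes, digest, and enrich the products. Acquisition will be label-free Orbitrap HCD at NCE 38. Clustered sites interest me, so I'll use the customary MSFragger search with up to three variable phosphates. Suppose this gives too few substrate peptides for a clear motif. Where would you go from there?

Best answer: Before repeating the reaction, ask whether the readout erases the very mark that your analysis looks for. Enumerating every position of a mark does little good once it has gone from most of the evidence. The surplus alternatives probably make true answers harder to separate from lucky ones, although that part is conjecture.

Your kinase's phosphates will mostly dissociate at NCE 38, while the search goes on trying their intact arrangements. Real substrates will be missed, making the enzyme look less productive than it is. The natural compromise, adding offsets while retaining variable phosphate for the clusters, preserves many of those unhelpful candidates.

Search the files again with labile offsets only. In high-energy HCD this finds more matches than the compromise, by roughly 15% for label-free data around NCE 35, and hybrid searches only draw level near NCE 25. Clear the variable phosphate entry and specify 0, 79.96633, 159.93266 and 239.89899 on S, T and Y. Use delta mass localization and a −18.01056 fragment remainder, with neutral loss removal on. Report shifts as variable modifications and validate with Percolator at 1% FDR. Summed offsets identify clustered peptides but cannot place their sites, so run PTMProphet in lability mode, omit the phosphoric acid neutral loss, and build the motif from confidently localized positions.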